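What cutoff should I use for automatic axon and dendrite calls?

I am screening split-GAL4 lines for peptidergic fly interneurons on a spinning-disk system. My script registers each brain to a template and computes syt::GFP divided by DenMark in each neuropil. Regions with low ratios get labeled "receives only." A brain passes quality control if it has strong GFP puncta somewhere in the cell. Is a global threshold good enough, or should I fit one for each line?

**Accepted answer**

Neither threshold can justify "receives only." Your numerator may largely measure peptide-containing dense-core vesicles, whereas classical transmitter leaves from small clear vesicles that often sit elsewhere. A low ratio is therefore compatible with real output synapses. Your quality filter has the same weakness, because detecting a large peptide store does not demonstrate sensitivity to the other pool.

Rename that category "input, output undetermined." Then rescreen those lines with nsyb::GFP and an antibody against the relevant peptide, keeping the channels as separate measurements. Within DenMark-positive regions, have the script flag nsyb::GFP without peptide as probable mixed input and synaptic output. If every marker is present, add probable peptide release. Reserve "probable input" for regions where DenMark stands alone after both reporters were tried.

Inspect flagged regions in single-cell clones, since pooling a neuropil can merge one cell's axon with another's dendrite. Take the calls you most depend on to serial-section immunogold electron microscopy. The sorting explanation comes from staining in just one cell class, and some peptidergic interneurons do appear cleanly polarized.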